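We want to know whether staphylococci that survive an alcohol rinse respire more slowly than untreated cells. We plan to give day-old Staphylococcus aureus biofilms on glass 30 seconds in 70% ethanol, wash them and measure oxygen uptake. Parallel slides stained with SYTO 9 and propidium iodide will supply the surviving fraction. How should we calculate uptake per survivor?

Count survivors at a resolution that separates each cell's rim from its interior, and tally hollow green rings separately. Ethanol can leave many such rings, which resemble filled cells in widefield images.

To see why this matters, let a field hold I cells with green interiors and no red, R with red interiors, and H rings. Colour alone gives a surviving fraction of (I+H)/(I+R+H). Now assume that rings are damaged, which is probable but unproven. The fraction becomes f = I/(I+R+H).

With total uptake Q from a biofilm of N cells, uptake per intact cell is Q/(Nf). Including rings enlarges that denominator by a factor of 1+H/I. If rings are as common as filled green cells, survivors respiring normally would seem to run at half speed.

Findings on rings vary between labs, so image untreated, rinsed and ethanol-killed samples at high resolution and plate matched ones. If rings increase as colonies decline, try f in the calculation. Conclude that survivors respire more slowly only when the colony counts support your estimate of their number.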